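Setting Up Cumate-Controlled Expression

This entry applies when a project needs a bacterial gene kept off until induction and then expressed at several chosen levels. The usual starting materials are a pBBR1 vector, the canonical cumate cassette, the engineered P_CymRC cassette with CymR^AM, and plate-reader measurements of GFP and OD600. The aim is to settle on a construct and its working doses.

1. Use the engineered cassette with Ser110 and Ala171 both restored, keeping its promoter and optimized codons. The evolved residues, Gly110 and Val171, increase leak and narrow titration. Retain them only when low-dose sensitivity outweighs leak.

2. Test against both parents in the same host and backbone, because the hybrid's superior tightness has limited validation. Resolve surprises with residue swaps in both directions, which isolate protein effects.

3. Measure solvent alone and a few micromolar to about 200 µM cumate, extending to saturation. Compute (fluorescence − blank fluorescence)/(OD600 − blank OD600). Record baseline, maximum and graded range, since fold induction conceals their differences. Validate cumate-degrading hosts separately.

4. Blot uninduced cells, then assay an enzyme expressed in a strain lacking it against an enzyme-free control. GFP can miss meaningful leak. If residual product matters, integrate a single copy and recheck.

5. For physiology, run empty-circuit and circuit-free plasmids with and without cumate, because the repressor alone can shift the proteome.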